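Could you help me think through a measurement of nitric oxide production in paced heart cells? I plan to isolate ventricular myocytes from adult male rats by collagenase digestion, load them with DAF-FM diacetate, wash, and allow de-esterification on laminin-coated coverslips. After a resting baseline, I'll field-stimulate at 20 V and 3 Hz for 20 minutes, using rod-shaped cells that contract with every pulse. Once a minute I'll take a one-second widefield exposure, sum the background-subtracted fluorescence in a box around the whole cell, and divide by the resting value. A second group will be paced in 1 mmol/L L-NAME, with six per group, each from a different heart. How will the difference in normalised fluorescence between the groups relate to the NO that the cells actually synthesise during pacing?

Suppose we got a misleading answer from healthy cells and a convincing L-NAME effect. Could contraction have caused it? Shortening redistributes dye, but we sum the whole cell and average three beats per exposure, so motion should contribute little. Bleaching and leakage could hide some signal, but illumination totals only about 20 seconds, and losses should be similar between groups.

Working further back, we reach the chemistry, which L-NAME cannot check. DAF-FM irreversibly traps a small fraction of NO through oxidation-dependent reactions, competing with myoglobin and superoxide. To reverse our conclusion, capture efficiency or resting fluorescence would have to differ substantially between groups. That is unlikely with identical pacing and loading, provided L-NAME pretreatment does not appreciably lower the baseline, which we can check in the raw values.

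We should therefore see the untreated cells rise progressively above the L-NAME cells. The gap is a relative index of cumulative NO synthase-dependent production, including basal synthesis during those 20 minutes, and its slope roughly follows the production rate. Steady synthesis gives a widening gap, while a plateau suggests that little new product is accumulating. It will not give us moles of NO, an instantaneous concentration or a fold change in synthesis.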